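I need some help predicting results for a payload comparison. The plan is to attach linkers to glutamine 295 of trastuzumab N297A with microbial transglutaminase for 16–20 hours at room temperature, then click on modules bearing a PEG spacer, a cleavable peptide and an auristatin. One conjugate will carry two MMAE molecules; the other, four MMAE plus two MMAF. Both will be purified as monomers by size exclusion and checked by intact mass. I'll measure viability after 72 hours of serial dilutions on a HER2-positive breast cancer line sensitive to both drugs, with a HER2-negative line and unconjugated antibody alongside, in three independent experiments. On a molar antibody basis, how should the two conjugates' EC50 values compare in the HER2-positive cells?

Let's start with what each antibody delivers. Both conjugates use the same receptor and release chemistry, but one carries two auristatins and the other six. MMAE and MMAF both inhibit tubulin, and MMAF's poor membrane permeability matters much less once an antibody has carried it inside. As a first approximation, we get three times the payload per internalised antibody.

Could the heavier loading weaken binding or make the conjugate sticky? To erase the advantage, we would need roughly a threefold loss of productive uptake. Glutamine 295 sits in the Fc, far from the HER2-binding sites, and both conjugates share that attachment position and the N297A background. The PEG spacers offset some hydrophobicity, size exclusion removes aggregates, and intact mass confirms loading. A loss that large is unlikely, and the HER2-negative line would reveal substantial nonspecific killing. Faster clearance of hydrophobic conjugates, which can matter in animals, doesn't operate in a well.

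Next we ask whether potency has to scale exactly with drug count. MMAF is retained in cells better, while MMAE can leak out and reach neighbours, so the two needn't contribute equally. Also, if the line needed nearly saturated receptors to be killed, the two-drug conjugate would fall disproportionately behind and might reach a shallower plateau. In a sensitive line with plentiful HER2, we expect half-maximal killing below saturation, where delivery rises roughly with concentration. These effects may move the ratio, but are unlikely to reverse the order.

So we predict a lower EC50 for the conjugate with four MMAE plus two MMAF, at roughly a third of the two-MMAE value on a molar antibody basis. A twofold to fivefold advantage would be unsurprising. If we replot against total auristatin concentration, the curves should lie much closer together, as expected when the gain comes mainly from carrying more drug.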